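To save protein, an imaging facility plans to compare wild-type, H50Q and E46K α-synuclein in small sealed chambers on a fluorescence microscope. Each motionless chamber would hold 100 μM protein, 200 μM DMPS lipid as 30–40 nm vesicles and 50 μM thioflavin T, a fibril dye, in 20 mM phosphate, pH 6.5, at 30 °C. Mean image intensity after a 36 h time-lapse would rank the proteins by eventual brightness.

**1. What produces the intensity in each frame?**

It comes from dye bound to the fibrils formed so far, so it reflects timing and dye binding as well as amount. Yield needs a separate measurement of soluble protein.

**2. Why is the last frame a poor basis for ranking?**

In unshaken plates of this mixture, wild type settles within a day. H50Q starts low but is about 30 times brighter by 100 h. E46K still trails wild type then, yet exceeds it roughly 50-fold or more by 400 h. The chambers' timetable remains to be checked, but similar delays would spoil a 36 h ranking.

**3. What should the facility do?**

It should image triplicates, with and without lipid, for 400 h, using E46K as the late-rising control. To avoid saturated pixels, it should first try an exposure that puts wild type below 1% of the camera's range. If nothing rises late, it should troubleshoot and repeat. Otherwise, it should verify chamber volume, intact protein and fibrils, confirm with an independent preparation, and rank at 400 h.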